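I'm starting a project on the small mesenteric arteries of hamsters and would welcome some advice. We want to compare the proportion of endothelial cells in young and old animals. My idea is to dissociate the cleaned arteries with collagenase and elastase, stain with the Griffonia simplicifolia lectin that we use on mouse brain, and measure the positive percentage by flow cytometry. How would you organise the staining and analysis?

A lectin-positive percentage arises from whichever cells carry accessible sugars that the lectin can bind after digestion, in your staining buffer. Those cells need not be endothelial. In rat brain arterioles treated with Liberase TM and trypsin and stained with EDTA present, this lectin labels smooth muscle and leaves endothelium negative. Findings differ between labs, and that pattern may not extend to hamster mesentery, so treat it as a risk to test.

1. Obtain antibodies to CD31 and CD11b that are validated for hamster, and confirm that they work on digested cells.
2. Prepare a pilot digest at each age, using the enzymes intended for the real comparison.
3. Stain an aliquot with lectin. A starting recipe from rat is 5 µL of lectin-FITC (Sigma L2895) in 500 µL of PBS with 0.5% BSA and 2 mM EDTA. Incubate for 15 minutes at 4 °C and wash.
4. Add anti-CD31-PE for another 15 minutes at 4 °C and wash. The rat recipe uses 10% v/v in 200 µL, but titrate your antibody.
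5. Include anti-CD11b in its own colour to exclude macrophages. Set up with single-stain controls, select live single cells, and display CD31 against lectin.

If the lectin labels the CD31-positive cells and spares the others, you can use it as planned. If it labels both endothelial and other cells, it identifies neither alone. If the two stains fall on different populations, the lectin-positive one is probably smooth muscle. Describe it as presumptive until smooth muscle actin staining, or Acta2 and Myh11 qRT-PCR on sorted cells, confirms it. A blank lectin channel is inconclusive until your reagent and buffer stain a positive control.

Redo this pilot after any change of enzyme, buffer or lectin product. Unless the lectin passes at both ages, base your comparison on CD31.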